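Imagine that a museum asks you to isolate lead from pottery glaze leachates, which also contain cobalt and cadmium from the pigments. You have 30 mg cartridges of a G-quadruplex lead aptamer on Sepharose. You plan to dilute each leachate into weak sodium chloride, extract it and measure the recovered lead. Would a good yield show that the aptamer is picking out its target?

It would not. In 10 mM sodium chloride, control DNA catches lead too, and your pigment metals are not separated from it.

So change what you load in. Use 5 mM magnesium chloride, by itself, at pH 6.0. My own hunch is that magnesium sits on the indiscriminate sites that lead would otherwise take. What you see in clean solution is that most lead washes off the control and stays on the aptamer.

Keep three things at four degrees: your 5 mL of conditioning solution, your 1 mL sample and your five 1 mL washes. Then come up to room temperature and elute three times with 250 microlitres of 1 mM EDTA, pH 6.0, waiting seven minutes each time. If a green glaze contributes copper, expect it alongside your lead.

Now, a leachate is messier than a standard. Run yours on aptamer and poly-T, with and without 30 nanograms each of added lead, cadmium and cobalt, and measure every fraction. Take on the museum's samples when about 70–80% of the added lead returns, and both pigment metals and control lead stay below about 15%.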